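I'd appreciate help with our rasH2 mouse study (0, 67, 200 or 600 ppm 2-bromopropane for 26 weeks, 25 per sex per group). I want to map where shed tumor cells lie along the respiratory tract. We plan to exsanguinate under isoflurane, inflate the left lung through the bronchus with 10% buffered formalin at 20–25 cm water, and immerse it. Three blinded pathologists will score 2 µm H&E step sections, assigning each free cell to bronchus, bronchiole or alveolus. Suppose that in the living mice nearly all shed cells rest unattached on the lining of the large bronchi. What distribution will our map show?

I'm picturing what an unattached cell experiences when the formalin goes in. It lies in a large bronchus, directly in the path of liquid flowing toward the periphery. A mouse left lung takes roughly 0.3–0.5 mL, while its conducting airways hold only some tens of microlitres, so the bronchi are flushed with many times their own volume. Filling takes seconds, well before formalin can fix anything in place.

Could mucus hold the cells? It may retain some, and large clumps may lodge in bronchioles, but preserving the map would require most cells to withstand that flush. I doubt they would, given that lavage recovers loose cells at similarly gentle pressures. Single cells are small enough to reach alveoli, and blinded pathologists would faithfully record where they landed.

So I expect your map to show cells mainly in alveoli and small bronchioles, with the large bronchi depleted, falsely suggesting distal spread in life. The exact proportions aren't predictable. To preserve position, I would fix by vascular perfusion with the lung held inflated with air, or rapidly freeze the air-inflated lung. Immersion fixation without instillation is a simpler option, at the cost of collapsed alveoli.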